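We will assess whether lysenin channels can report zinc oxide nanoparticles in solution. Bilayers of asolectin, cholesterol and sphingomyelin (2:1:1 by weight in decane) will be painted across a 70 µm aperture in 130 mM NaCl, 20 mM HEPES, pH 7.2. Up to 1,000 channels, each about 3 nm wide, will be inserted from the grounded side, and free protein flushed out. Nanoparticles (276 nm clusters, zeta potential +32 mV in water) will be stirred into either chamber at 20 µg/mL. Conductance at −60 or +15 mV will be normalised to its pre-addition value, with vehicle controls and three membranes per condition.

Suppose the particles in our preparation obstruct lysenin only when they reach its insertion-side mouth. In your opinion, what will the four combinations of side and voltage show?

Asolectin supplies anionic lipids as well as a membrane, so it may adsorb positive particles. To mimic obstruction, that adsorption would have to close many channels indirectly, because bare bilayer carries almost no current. Membrane damage would instead raise conductance, and a 70 µm patch is far too small to deplete the suspension. Lipid binding should also occur on both faces, making it a poor explanation for a one-sided decrease.

The electrolyte does more than carry current. It screens particle charge, so +32 mV in water probably overstates the electrical steering, and at pH 7.2 it dissolves some ZnO. Released zinc cannot exceed about 0.25 mM, whereas strong lysenin inhibition by most divalent metals needs millimolar levels. A modest background decline is more plausible than loss of the pattern, and a matched zinc chloride addition would bound it.

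Polarity then sets the order. With the insertion side grounded, −60 mV draws positive particles on that side towards the susceptible mouths, while +15 mV weakly opposes their approach. Both voltages should leave unobstructed channels largely open, although +15 mV is near the onset of gating and needs a stable baseline.

Insertion-side addition at −60 mV should therefore give the clear, progressive fall in normalised conductance. The same side at +15 mV should give a smaller fall, possibly very little. Opposite-side addition should leave conductance near 1 at both voltages, because even when the field favours approach, 276 nm clusters cannot cross a 3 nm pore to reach the susceptible mouth.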